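Cells lying on the floor of a culture well can spoil a migration assay. They have crossed the porous membrane above and fallen off, but only those clinging to its underside are counted. A treatment that loosens attachment can therefore seem to inhibit crossing.

Bacterial films pose a related problem when measured by the dye that ethanol extracts from them. Treated films can hold back more dye, possibly through denser attachment, concealing increased staining. Both assays leave behind the portion in which the samples differ.

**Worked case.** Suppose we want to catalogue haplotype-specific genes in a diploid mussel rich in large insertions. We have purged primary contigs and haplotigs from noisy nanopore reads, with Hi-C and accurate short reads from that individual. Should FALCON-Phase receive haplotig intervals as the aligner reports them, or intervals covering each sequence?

The first option makes recovery depend on resemblance, so it selects against differences. Aligned sequence corresponds to the clinging cells or extracted dye, and unmatched ends to what stays behind. We should suspect an undercount of haplotype-specific genes, although its size in this assembly needs measuring.

Choose the second option. FALCON-Phase normally retains only aligned spans, sometimes sacrificing tens of megabases. Whereas the assays need a second collection, this loss can be prevented: set each placed haplotig's start to zero and its end to its length, keeping its aligned location. Check with Merqury that the two phases together retain nearly all the read k-mers present beforehand. Catalogue differences from unzip-style haplotigs aligned to the phased primary assembly.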